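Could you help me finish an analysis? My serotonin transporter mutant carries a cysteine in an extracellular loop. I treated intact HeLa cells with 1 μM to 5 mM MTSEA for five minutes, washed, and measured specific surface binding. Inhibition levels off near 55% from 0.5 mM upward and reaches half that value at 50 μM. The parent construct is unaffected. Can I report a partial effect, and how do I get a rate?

Yes, you can report a partial effect. Incomplete inhibition is misleading when a cysteine faces the cytoplasm and the membrane keeps reagent from reaching some of the transporters. That arrangement calls for a detergent titration before interpretation. Your cysteine is in an extracellular loop, directly bathed in reagent, so permeabilization is unnecessary.

Proceed with the ordinary analysis.

1. Express specific binding relative to reagent-free cells, and fit the curve with the lower plateau free to vary. Inhibition stays level across a tenfold concentration range, which supports a completed reaction.

2. Calculate k = ln(2)/(t × IC50), taking IC50 as the concentration giving half the maximal effect. With 300 seconds and 0.00005 M, k is about 46 M⁻¹ s⁻¹.

3. Show the unaffected parent alongside the mutant, since it ties the effect to your introduced cysteine.

Report that the modified transporter retains about 45% of its binding under your assay conditions. Avoid claiming that the residue contacts the ligand, because modification can also reduce binding indirectly.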